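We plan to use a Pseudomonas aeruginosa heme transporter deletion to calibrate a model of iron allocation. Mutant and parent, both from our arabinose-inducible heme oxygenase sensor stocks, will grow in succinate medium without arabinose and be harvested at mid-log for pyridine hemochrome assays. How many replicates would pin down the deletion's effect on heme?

Every culture contains a measuring device that can act on the quantity you want. Such a device can shift the baseline, and replication only makes the shifted value more precise. The mitochondrial stain MitoTracker Green, for example, can depress a respiratory enzyme's activity even after thorough washing.

Your sensor destroys heme, and some is made without arabinose. Possibly for that reason, a transporter mutant can have less heme than its parent with the sensor, yet more without it. Your model could inherit the wrong sign.

An uninduced strain is not a sensor-free control. Add both genotypes with empty vector, matching medium, heme supply and harvest time. Measure heme per unit biomass by hemochrome and by porphyrin fluorescence with an unheated blank. Pilot four or five biological replicates, size the experiment from their scatter, and give the model only the sensor-free ratio.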